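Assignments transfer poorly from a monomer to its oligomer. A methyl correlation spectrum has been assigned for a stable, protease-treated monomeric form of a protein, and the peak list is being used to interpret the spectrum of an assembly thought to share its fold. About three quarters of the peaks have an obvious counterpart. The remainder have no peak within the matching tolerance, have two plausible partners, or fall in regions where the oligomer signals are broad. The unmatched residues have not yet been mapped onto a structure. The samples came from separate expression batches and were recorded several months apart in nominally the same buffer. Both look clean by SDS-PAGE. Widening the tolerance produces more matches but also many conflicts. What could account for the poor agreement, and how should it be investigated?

The likeliest explanation is a shared fold with local differences, at the protease cut or at subunit contacts, compounded by broadening. Restore the original tolerance and map the unmatched residues first, colouring shifted, ambiguous and broad peaks separately.

Clustering near the cut implicates the reference, which a different cleavage site would test. A patch elsewhere suggests an interface or conformational change. Scattered shifts, especially near histidines, suggest sample conditions, so dialyse both together and rerun them consecutively with DSS. Check intact masses too, since gels miss small clips and modifications.

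For broad regions, reprocess the monomer to the oligomer's linewidth to see which peaks simply merge. Resolve important leftovers by methyl NOESY or point mutation, and base the interpretation on unambiguous matches.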